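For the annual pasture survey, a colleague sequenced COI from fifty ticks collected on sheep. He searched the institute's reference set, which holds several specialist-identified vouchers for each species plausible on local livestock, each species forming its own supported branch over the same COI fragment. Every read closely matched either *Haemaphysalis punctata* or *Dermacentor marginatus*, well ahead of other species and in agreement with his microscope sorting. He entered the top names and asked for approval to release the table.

His approach is appropriate, and the table can go forward after the usual quality checks.

The question for a reviewer is where the reference names came from. Copying a top hit goes wrong when a record is mislabelled, and the mistake is particularly hard to see when the real species is missing for that marker. Neither perfect identity nor a complete mitogenome rules this out. With unexamined downloads, he would have needed to list the candidate species, gather independent vouchers, and build a tree of the amplified region. He would then have withheld misplaced records, derived cutoffs from the remainder, compared queries with other records of the same name, and sought confirmation from morphology and another marker.

Here, the institute's set already provides the assurance that work is meant to give. The plausible species are present, and their identified vouchers group together over the fragment he used. No assignment rests on an isolated, untested label, and nothing seen under the microscope raises a conflict.

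He should finish in the normal way.

1. Confirm that primers and poor-quality ends were trimmed, that the traces are unambiguous, and that the negative controls were clean.

2. Check that each alignment spans nearly all of the trimmed read.

3. Accept the highest-scoring species under the laboratory's established criteria. Percentage identity is the number of matching positions divided by the alignment length, multiplied by 100.

4. Enter the name, identity, coverage and reference number beside each specimen, and note the version of the reference set.

5. Store the ticks and traces according to routine practice, total the species by pasture, and release the table.

There is no reason to delay this report for new trees or further sequencing. The references would deserve another look if a future tick matched nothing closely, contradicted its morphology, or came from an imported animal whose ticks the set might not cover.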